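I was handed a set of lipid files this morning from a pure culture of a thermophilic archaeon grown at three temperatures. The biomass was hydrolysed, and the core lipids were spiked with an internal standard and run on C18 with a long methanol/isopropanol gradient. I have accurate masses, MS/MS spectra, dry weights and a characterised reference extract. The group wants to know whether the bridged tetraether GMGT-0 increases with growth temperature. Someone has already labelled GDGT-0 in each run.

These traces arise as lipids partition between the C18 surface and an increasingly strong solvent, with the spectrometer recording each as it leaves. A bridge between the alkyl chains removes two hydrogens and alters retention, so I would normally look about 2.016 mass units below the unbridged compound and a few minutes ahead of it.

Is there any reason to distrust that here? The expectation fails for the branched lipid brGMGT-1a, which can appear as a double peak within a minute after brGDGT-1a. But my material is a pure archaeal culture, and GMGT-0 and GDGT-0 are isoprenoid. This is the family for which early elution holds, so I will use the ordinary window.

First, I will confirm the labelled GDGT-0 peak at m/z 1302.323 and note its time in each file.

Second, I will extract m/z 1300.307 within about 3 ppm and look for GMGT-0 in the few minutes before that peak, with my usual glance over the full trace.

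Third, I will read the fragment spectra. GDGT-1 has one ring and the same formula as GMGT-0, so mass cannot decide between them. An unbridged tetraether readily loses a whole biphytanyl chain, whereas that loss should be suppressed in my target.

Fourth, I will run the reference extract on the same gradient and check that its retention and fragments match my assignment.

Fifth, I will integrate the confirmed peak, adding the protonated, ammonium and sodium signals wherever they occur. I will divide the total by the internal standard area and the dry weight extracted.

Finally, I will plot those values against growth temperature. I have no response factors, so I will describe changes in GMGT-0 between cultures without claiming a true molar ratio to GDGT-0. The existing processing method needs no alteration for this job.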